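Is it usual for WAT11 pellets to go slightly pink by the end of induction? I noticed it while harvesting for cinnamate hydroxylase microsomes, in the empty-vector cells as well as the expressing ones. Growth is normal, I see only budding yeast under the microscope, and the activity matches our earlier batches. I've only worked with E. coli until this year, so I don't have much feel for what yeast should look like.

Yes, that is normal for WAT11. The strain comes from the W303 background and carries the ade2-1 mutation, which blocks adenine synthesis. As the cells use up the adenine in the medium, they switch on the pathway, and an intermediate accumulates and forms a red pigment in the vacuole. The colour is therefore strongest in dense, well-aerated cultures, such as yours at the end of induction. It has nothing to do with P450 expression, which is why the empty-vector cells show it too.

With normal growth, only budding yeast under the microscope and the usual activity, you can carry on with the microsomes as planned. Healthy pellets range from cream to distinctly pink, and the shade can vary between batches of yeast extract. If you would prefer paler cells, add adenine sulfate at about 40 to 80 mg/L to the growth and induction media, but there is no need to change a protocol that is working.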